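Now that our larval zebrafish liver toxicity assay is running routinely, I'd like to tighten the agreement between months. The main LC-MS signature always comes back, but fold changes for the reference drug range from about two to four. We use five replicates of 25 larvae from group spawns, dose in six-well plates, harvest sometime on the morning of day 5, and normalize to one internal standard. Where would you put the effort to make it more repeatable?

I'd put the effort into timing first, then dosing. The signature always returns, so the assay is sound, but day 5 larvae are running out of yolk and their metabolism shifts with both age and time of day. Collect eggs within a 30-minute window, dose at a fixed hour post fertilization, and harvest within the same hour after lights-on, alternating control and treated wells.

For dosing, freeze single-use aliquots of one reference stock and fix the volume, DMSO and pH, for example 5 mL of buffered medium with 0.1% DMSO at 28.5 °C. Measure the drug in the water at the start and end, and use glass or daily renewal if it falls. A dose on the steep part of the curve will magnify small errors.

Before changing anything, reinject stored extracts from a twofold month and a fourfold month together. If the gap persists, it arose in the fish, dosing or extraction. If it closes, prioritize the measurement: add labeled standards for your main markers, check linearity, and run aliquots of one large frozen pool in every batch. Also look at the control values, since a small, noisy denominator can easily double a fold change.

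Whatever variation remains, including shifting parentage in group spawns, is best handled by reporting test compounds relative to that month's reference response.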